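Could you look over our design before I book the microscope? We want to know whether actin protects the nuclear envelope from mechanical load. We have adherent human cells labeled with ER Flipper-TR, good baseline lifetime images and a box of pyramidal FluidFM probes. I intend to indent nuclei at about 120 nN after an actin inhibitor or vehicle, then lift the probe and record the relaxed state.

Use sharpened cylinders for this comparison. They concentrate the load near the contact and can reveal an actin effect that pyramids hide. Withdrawing a pyramid also appears to stress the cell a second time, so your "relaxed" envelope and ER will probably read higher than they did under load. Cylinders avoid that increase.

If you must keep pyramids, add cylinders of similar stiffness. Support for this pattern is still narrow, so pilot both shapes, subtracting each cell's final contact lifetime from its first retracted one. Never model a positive difference as relaxation.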